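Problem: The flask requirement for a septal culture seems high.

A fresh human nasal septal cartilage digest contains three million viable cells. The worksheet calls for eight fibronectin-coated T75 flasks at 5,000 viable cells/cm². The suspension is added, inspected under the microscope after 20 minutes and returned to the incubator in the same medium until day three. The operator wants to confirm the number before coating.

Cutting the order to match a 20-minute attachment rate would leave these flasks seeded too densely. That rate matters when loose cells are washed off to select a fraction. About half of fresh septal cells can then remain, many more than articular data or progenitor markers imply. After expansion they look much like unattached and unsorted cells in standard markers and growth, and have not outperformed unsorted cells in matrix production. Such selections need all three populations compared, since reports on collagens and on the potency of unattached cells conflict.

Here the medium stays in place until day three. The inspection removes nothing, so this is an ordinary unsorted culture and the worksheet is correct.

1. Divide the full three million cells by 5,000 cells/cm² to obtain 600 cm².
2. Coat eight T75 flasks and add 375,000 cells to each.
3. Feed on day three as scheduled.

Laboratories have had mixed results with attachment to fibronectin, so check coverage and floating cells at that first feed.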